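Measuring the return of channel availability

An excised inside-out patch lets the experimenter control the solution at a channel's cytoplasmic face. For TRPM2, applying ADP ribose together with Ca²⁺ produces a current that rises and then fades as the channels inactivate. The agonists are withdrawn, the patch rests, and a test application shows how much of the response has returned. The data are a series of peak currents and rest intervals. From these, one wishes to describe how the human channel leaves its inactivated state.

The most important choice is the free Ca²⁺ concentration during the rest. A conventional wash with 1 mM EGTA leaves about 1 nM, which seems negligible beside the micromolar levels needed for activation. However, a ligand that favors a state must bind more tightly to that state. Recovery follows approximately

rate = k₀ / (1 + [Ca²⁺]/K),

with k₀ the Ca²⁺-free rate and K the apparent dissociation constant of the inactivated channel. Human TRPM2 appears to have such a small K that inactivation looks permanent at 1 nM. Low picomolar Ca²⁺ permits partial recovery.

To reach that range, make the wash from 10 mM CDTA, 140 mM Na-gluconate and 10 mM PIPES, brought to pH 7.1 with NaOH. Exclude Mg²⁺, since it occupies the chelator, and ADP ribose, since it stabilizes the Ca²⁺-bound inactivated state. Supplement every bath solution with 10 µM dioctanoyl-PIP₂ to sustain the lipid and 200 µM AMP to suppress TRPM4-like currents. Put 1 mM EGTA in the pipette. Before using a different chelator, estimate free Ca²⁺ as its apparent dissociation constant times total contaminating Ca²⁺, divided by unbound chelator.

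Induce inactivation with 32 µM ADP ribose and about 110 µM free Ca²⁺. Explore washes from ten seconds to several minutes, testing with 1–2 s agonist pulses under fast exchange. Test sparingly, as each pulse depletes the recovered pool. Fit normalized peaks against accumulated wash time, leaving out the pulses, to obtain a time constant and a plateau.

Finally, give one patch equally long washes in EGTA and then CDTA. A response that returns only after the second supports trapping. Zebrafish TRPM2, which recovers even in EGTA, serves as a positive control.

The human evidence remains qualitative, and intermediate Ca²⁺ levels are untested. The picomolar values are calculated from 25 °C constants, CDTA may strip structural metals, and recovery under these conditions does not imply recovery inside cells.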